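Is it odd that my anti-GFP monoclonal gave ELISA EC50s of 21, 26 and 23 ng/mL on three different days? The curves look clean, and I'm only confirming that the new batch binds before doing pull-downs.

No, that's very good agreement. Your EC50s average about 23 ng/mL with a CV of roughly 11%, well within normal day-to-day ELISA variation. The new batch binds, so go ahead with the pull-downs.

For the first one, these are reasonable starting points:

- Use 2 to 5 µg of antibody with about 25 µL of protein A or G bead slurry per 0.5 to 1 mg of lysate. Protein G is the safer choice for mouse IgG1 or rat antibodies.
- Rotate for one to two hours at 4°C, then wash three or four times.
- Include lysate without GFP, or with GFP alone if you're looking for interaction partners.

Save some input and unbound material to run beside the eluate, so you can see how completely the antibody captures your protein.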